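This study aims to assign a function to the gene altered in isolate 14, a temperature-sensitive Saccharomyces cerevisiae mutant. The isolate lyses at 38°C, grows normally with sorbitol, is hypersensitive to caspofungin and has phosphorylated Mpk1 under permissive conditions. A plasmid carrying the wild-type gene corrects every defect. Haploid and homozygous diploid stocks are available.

Complementation identifies the gene but cannot separate a weak wall from a fortified wall under excessive pressure. Assignment will therefore require three concordant tests.

1. We will compare Zymolyase lysis curves, A600(t)/A600(0), with wild type, including enzyme-free controls.
2. We will assay density-normalized intracellular glycerol in unstressed cultures, with fps1Δ as the positive control.
3. We will rescore all three phenotypes after deleting GPD1 and GPD2 together.

Rapid digestion, normal glycerol and no suppression will favor wall biogenesis. Delayed digestion, elevated glycerol and suppression will favor glycerol homeostasis. Mixed results will leave the function unassigned.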